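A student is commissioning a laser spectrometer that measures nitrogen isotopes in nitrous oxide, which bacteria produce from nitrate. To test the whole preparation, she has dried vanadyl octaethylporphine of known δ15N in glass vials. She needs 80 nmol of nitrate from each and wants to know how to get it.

**Ultraviolet pretreatment is the natural first move for this insoluble film. Is it necessary?**
No. Sufficiently alkaline persulfate alone converts nearly all its nitrogen. Poor recoveries probably reflect insufficient base.

**What should she do?**
She should autoclave 20 nmol of pigment (four nitrogens per molecule), tightly capped, with 1 mL of 0.05 M potassium persulfate in 0.5 M NaOH, starting with 55 minutes at 120°C.

**Does this extend to natural extracts?**
That is unestablished. She should irradiate those until treated and untreated splits match in yield and δ15N.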